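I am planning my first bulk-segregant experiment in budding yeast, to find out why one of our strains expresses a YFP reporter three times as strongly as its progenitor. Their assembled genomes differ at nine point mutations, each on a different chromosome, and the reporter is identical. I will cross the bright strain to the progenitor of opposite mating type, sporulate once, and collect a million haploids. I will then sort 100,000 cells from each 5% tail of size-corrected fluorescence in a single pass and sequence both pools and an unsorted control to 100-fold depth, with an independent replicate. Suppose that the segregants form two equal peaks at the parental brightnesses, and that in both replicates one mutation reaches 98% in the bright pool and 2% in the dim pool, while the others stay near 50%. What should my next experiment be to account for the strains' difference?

Two equal peaks at the parental brightnesses are what you expect when one locus controls a trait in haploids. If two unlinked mutations were both required, only a quarter of the segregants would be bright, and if several contributed substantially, you would see intermediate levels. Your sequencing agrees, with one mutation separating almost completely between the pools.

Chance is not a plausible explanation. At 100-fold depth, an allele at 50% fluctuates by about five percentage points, far short of what you found twice, and 100,000 cells per pool leave little room for drift. An advantage in growth or germination would push the allele the same way in both tails and show in the unsorted control. Larger cells can look brighter, but you corrected for size. The stray 2% is easily supplied by imperfect sorting or a few surviving diploids.

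Could the major mutation be hiding a contribution from the other eight? Each 5% tail takes roughly the outer tenth of one peak, so a modifier that made bright cells appreciably brighter, or dim cells dimmer, should be enriched there. All eight stay near 50%, and they lie on separate chromosomes. Tiny effects remain possible, but with the parental levels already recovered, another cross or tighter sort has little left to explain.

Strictly, a cross identifies a linked stretch of chromosome, so the cause could be a neighboring change that the assemblies missed. With assembled genomes, an identical reporter and only one known difference on that chromosome, I consider this unlikely. Changing that single base will test it directly.

Your next experiment should therefore be a reciprocal allele swap. Introduce the mutation into the progenitor and restore the original base in the bright strain, leaving no marker behind. Measure a few independent, sequence-confirmed clones of each beside both parents, since transformation can introduce changes of its own. I strongly expect the edited progenitor to become three times as bright and the reverted strain to fall to baseline, which would account for the difference.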